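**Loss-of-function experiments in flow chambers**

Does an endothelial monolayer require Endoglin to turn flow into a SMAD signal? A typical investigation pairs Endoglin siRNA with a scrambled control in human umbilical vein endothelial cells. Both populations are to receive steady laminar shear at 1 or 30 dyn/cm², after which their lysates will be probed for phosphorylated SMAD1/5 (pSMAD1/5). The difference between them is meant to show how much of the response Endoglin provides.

Run the principal comparison in full medium, and harvest it twice, at 30 minutes and at 24 hours. Full medium contains 20% fetal calf serum and 50 µg/mL endothelial cell growth supplement. In it, knockdown has no observable effect on pSMAD1/5 at the first harvest and causes a pronounced increase at the second. A lone 30-minute experiment in 0.2% serum shows a decrease, and so invites a conclusion that neither full-medium sample would support.

Confirm Endoglin depletion, then set up the short run with both siRNAs in three media: full medium, 0.2% serum, and 0.2% serum supplemented with about 1 ng/mL BMP9. The third separates ligand supply from other effects of starvation. To estimate that supply, multiply the concentration in serum, typically 0.5–15 ng/mL, by the serum fraction. This gives 1–30 pg/mL at 0.2% and 100–3,000 pg/mL at 20%, on opposite sides of ALK1's EC50 of roughly 50 pg/mL.

For the long run, keep both siRNA groups in full medium, sheared and static. When using 30 dyn/cm², first raise the flow gradually over 2.5 hours. It remains unclear whether the late increase comes from adaptation to flow or merely from longer depletion, so describe it as flow-dependent only if it is greater in the sheared pair.

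Is this design certain to settle the matter? No. It exposes the dependence on serum and time in these cells, but added BMP9 may not reproduce the effect of serum, because ligand scarcity is only a proposed explanation and serum lots vary. Nor can an early null exclude a slight effect, or enough surviving Endoglin to sustain signaling.

Let the three short conditions decide the next step. If BMP9 closes the gap between knockdown and control, standardize ligand dose. If only 20% serum closes it, continue in full medium. State that the acute response requires Endoglin regardless of medium only if the gap remains in all three.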